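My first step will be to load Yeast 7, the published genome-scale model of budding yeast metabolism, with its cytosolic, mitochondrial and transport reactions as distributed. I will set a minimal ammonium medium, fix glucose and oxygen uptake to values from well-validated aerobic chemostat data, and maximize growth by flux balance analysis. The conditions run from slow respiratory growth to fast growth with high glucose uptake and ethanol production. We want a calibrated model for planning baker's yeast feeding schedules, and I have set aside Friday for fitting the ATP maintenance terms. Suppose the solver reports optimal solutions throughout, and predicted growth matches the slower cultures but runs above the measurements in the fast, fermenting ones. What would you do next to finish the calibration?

Too much growth in the fast cultures could mean that growth-associated maintenance is too low, which Friday's fit would address. But it could also mean that the network makes ATP too cheaply, so I need to know how much the agreement at slow growth really tells me.

With glucose and oxygen both fixed, electrons that do not reach oxygen must end up in biomass or excreted products. Slow cultures excrete little, so carbon and electron balances nearly dictate their growth. Even a model with free ATP could match them. Fast cultures sacrifice much of their glucose as ethanol to obtain ATP, and a model with a spurious energy source could divert some of that carbon into biomass. That would produce exactly this pattern.

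Could this network contain such a source? Reversible transporters can carry a metabolite across the mitochondrial membrane with a proton and return it without one. The net result is free proton pumping, which ATP synthase can exploit. Flux balance analysis enforces no thermodynamics beyond the reaction bounds, so the solver would still report an optimum. Raising maintenance would then either drive the loop faster or bury the error in a meaningless parameter.

Faulty uptake values seem unlikely given the validated data. Missing enzyme capacity limits matter for predicting when fermentation begins, but fixing oxygen already restricts respiration here, so I would not add them yet.

I would postpone the fit until the ATP accounting is checked, since a loop is a substantial risk, though unproven. Close all uptakes, release forced fluxes including maintenance, and maximize ATP hydrolysis, which must give zero. Then allow glucose without oxygen, which should give about two ATP per glucose. Trace any excess and correct the responsible directions or proton stoichiometries. Once both tests pass, fit maintenance across all conditions against growth and ethanol production.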